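A microbiologist seeing one plasmid band, both before and after nuclease treatment, would naturally count one plasmid. Yet a large circle stays in the well of a pulsed-field gel until the nuclease opens it, and can then join a linear plasmid of similar length. Sorting by one property gives only a minimum count.

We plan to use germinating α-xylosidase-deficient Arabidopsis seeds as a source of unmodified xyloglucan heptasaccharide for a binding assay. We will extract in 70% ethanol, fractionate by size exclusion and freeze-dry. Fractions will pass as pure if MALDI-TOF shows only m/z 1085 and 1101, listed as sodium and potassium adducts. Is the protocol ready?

Both purification and approval depend on size, so a close relative could pass unnoticed.

| Plasmid gel | Sugar preparation |
|---|---|
| Single band | Peak at 1101 |
| Linear plasmid | Unmodified potassium adduct, 1101.312 |
| Hidden circle | Oxidized sodium adduct, 1101.333 |
| Plasmids undercounted | Purity overstated |

Binding could then be attributed to the wrong sugar.

The protocol needs another test, because free oligosaccharides in these seeds can be substantially oxidized. Plasmids can be distinguished by sequence, whereas these sugars call for metal-free ions and their fragments. Examine each fraction by high-resolution negative-mode LC-MS/MS. The unmodified sugar appears at 1061.341 and loses 120 Da by cross-ring cleavage. The oxidized form appears 15.995 Da higher and loses 136 Da. Do not pass a fraction containing that form as pure.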